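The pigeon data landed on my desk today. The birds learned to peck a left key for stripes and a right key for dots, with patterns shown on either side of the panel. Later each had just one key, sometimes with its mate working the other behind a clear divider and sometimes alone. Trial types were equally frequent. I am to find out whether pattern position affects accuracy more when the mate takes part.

These birds have never earned grain by leaving a key alone. If a lone pigeon pecks at every pattern, it gets half right on each side, and its compatibility effect has to be zero. Comparing that with the paired effect would wrongly credit the mate.

My first table will therefore show, per bird and condition, accuracy and the proportions of go trials (H) and no-go trials (F) with a peck. Accuracy should equal (H + 1 − F)/2. If H is well above F, I can proceed.

If both approach one, I will teach withholding with centered patterns, errorless at first, paying for correct pecks and correct pauses. I will stretch the pause from about a second to the full window, then rerun every condition while monitoring F. Any effect that now appears alone needs no mate. One limited to pairs still calls for a matched nonsocial control.

Published results are mixed, so our logs must settle whether pigeons behave this way. Without a working baseline, I cannot claim co-representation.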